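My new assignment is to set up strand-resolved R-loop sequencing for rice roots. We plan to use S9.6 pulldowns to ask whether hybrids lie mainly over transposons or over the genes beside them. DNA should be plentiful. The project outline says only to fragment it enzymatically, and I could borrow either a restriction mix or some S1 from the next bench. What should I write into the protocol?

I need to tell neighboring features apart. A restriction fragment can carry both a transposon and a gene, and most peaks would end wherever the recognition sites happen to be.

S1 looks like an easy way out, but in Arabidopsis it reproduces restriction-based maps much less well than an equal dose of mung bean nuclease does. Mung bean digestion plus sonication preserves the overall map there, with strong strand specificity and far less bias toward cut sites. Rice is a different species, so the Arabidopsis seedling recipe is my starting point and will need a check.

I'll incubate purified root DNA overnight at 37 °C with TaKaRa mung bean nuclease at 5 U per 100 µl. Next come phenol-chloroform extraction, sonication to roughly 250 bp, S9.6 capture and a single-stranded DNA library. I'll read the peak limits as approximate.

In the first batch, I'll confirm that RNase H pretreatment removes the signal and that the main loci also appear in a restriction-digested aliquot. Mung bean nuclease goes on today's order.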